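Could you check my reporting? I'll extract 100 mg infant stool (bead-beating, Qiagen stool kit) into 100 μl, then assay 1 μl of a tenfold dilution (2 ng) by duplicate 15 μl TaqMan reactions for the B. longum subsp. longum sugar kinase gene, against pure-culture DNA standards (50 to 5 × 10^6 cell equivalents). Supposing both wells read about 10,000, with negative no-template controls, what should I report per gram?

A TaqMan assay converts a threshold cycle into a quantity by comparison with standards, so pure-culture standards apply as long as the target amplifies with similar efficiency in the stool extract. Signal requires both primers and the probe to bind, which leaves unrelated DNA largely a bystander.

Could the fecal background shift that efficiency here? Non-target DNA generally becomes troublesome at hundreds of nanograms or more per reaction, or when the target is near the detection limit. You have only 2 ng in 15 μl, from an extract that has been purified and diluted tenfold, which also reduces inhibitors. Your 10,000 genomes weigh roughly 25 pg, or about 1% of that DNA, and sit comfortably within the standard range. The pure-culture curve is appropriate.

The reading of 10,000 cell equivalents in 1 μl of the dilution corresponds to 10^5 per μl of undiluted extract. The 100 μl eluate therefore holds 10^7, recovered from 0.1 g of stool. The 15 μl reaction volume does not enter the calculation, because the standards are expressed per reaction.

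Report approximately 1 × 10^8 B. longum subsp. longum cell equivalents per gram of wet stool, or 8.0 log10 per gram, as measured by qPCR.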